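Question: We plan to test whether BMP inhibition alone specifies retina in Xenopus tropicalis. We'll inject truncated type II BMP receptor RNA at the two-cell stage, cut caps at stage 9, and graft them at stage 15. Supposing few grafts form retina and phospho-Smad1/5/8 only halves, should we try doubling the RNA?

Best answer: You would be raising a blocker's dose while watching only its advertised target. If it also reaches a related process that affects the outcome, both effects get one name. Catalase, used to measure peroxide's share of honey's antibacterial action, can inflate that share by also weakening another ingredient, methylglyoxal.

In X. laevis caps, your receptor can suppress Activin/Nodal–Smad2 signaling while only partly blocking BMP, and dual blockade promotes retina. More RNA might therefore give you more retina for the wrong reason. Labs' results are mixed, and in tropicalis this is a suspicion to check.

Titrate downward instead, in twofold steps with an uninjected control. Blot for phospho-Smad1/5/8 and phospho-Smad2 at stage 15, and go no higher than the dose that leaves phospho-Smad2 within control variation. If no effective dose qualifies, change reagents or report dual inhibition. Before blocking both deliberately to improve yield, compare retina formation with and without Activin/Nodal inhibition in your species, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.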